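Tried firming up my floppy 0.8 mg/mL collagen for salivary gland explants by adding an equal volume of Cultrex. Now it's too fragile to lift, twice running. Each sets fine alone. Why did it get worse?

Most likely you diluted both networks, which can leave a blend softer than either gel alone. An equal volume of Cultrex takes your collagen from 0.8 to 0.4 mg/mL, where it forms only a very sparse network, and stiffness falls much faster than concentration. Collagen fibres provide the tensile strength needed for lifting, whereas Cultrex tears easily even when neat. At half strength it can't compensate, and it may also hinder the fibres from connecting.

I'd aim for 1.5 to 2 mg/mL collagen in the final mix. To keep half Cultrex, you need neutralised collagen at 3 to 4 mg/mL, which may mean buying a high-concentration stock. Otherwise, cut the Cultrex to a quarter. For 1 mL, take 500 µL of 4 mg/mL collagen, add 75 µL of 10x PBS, neutralise with NaOH, make up to 750 µL with water, then add 250 µL of Cultrex. Keep everything on ice, mix thoroughly without bubbles, and give it a full hour at 37°C. If you only added Cultrex for firmness, leave it out and use 2 mg/mL collagen, though salivary epithelium generally branches better with basement membrane present.

Before using more explants, cast blank gels at 1, 1.5 and 2 mg/mL final collagen and choose the lowest that lifts, since denser gels may restrict branching. Include plain 2 mg/mL collagen for comparison. If that lifts but the matching blend doesn't, check that the blend is at pH 7.2 to 7.4 and that the Cultrex isn't starting to set in lumps during mixing. If both are fine, the Cultrex may be disrupting the fibre network, so try less at the same final collagen concentration.

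If the explants prefer a very soft gel, cast it on a polycarbonate filter or in a culture insert and move the support instead. For staining, fix it in the well first and scoop it out with a spatula under PBS.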